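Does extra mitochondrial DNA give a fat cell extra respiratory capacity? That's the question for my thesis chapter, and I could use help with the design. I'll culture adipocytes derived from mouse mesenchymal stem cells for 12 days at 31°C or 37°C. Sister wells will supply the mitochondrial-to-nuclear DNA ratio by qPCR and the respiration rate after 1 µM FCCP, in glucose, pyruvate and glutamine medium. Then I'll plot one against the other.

Your plot will depend on the temperature inside the analyzer. Cool adaptation roughly doubles the DNA ratio, but in a routine 37°C assay the adapted cells and controls top out at about the same rate. You could conclude that the extra DNA accompanies no functional gain. Measured at 31°C, the adapted cells do have the higher maximum.

So prepare two respiration plates per culture batch, each holding both groups, and run one at 31°C and one at 37°C. Titrate FCCP separately for every group and temperature. Take the maximum as the peak FCCP rate minus the rate after rotenone and antimycin. Make one plot per assay temperature, noting that the controls slow down when abruptly cooled, which might exaggerate their distance from the adapted cells.

For independent support, measure ADP-stimulated respiration in isolated mitochondria and blot for NDUFB8, SDHB and UQCRC2. These don't directly test whether the warm assay hides anything. If they rise along with the DNA ratio and the 31°C maximum, conclude that the evidence supports greater capacity, and show both plots with their temperatures stated.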